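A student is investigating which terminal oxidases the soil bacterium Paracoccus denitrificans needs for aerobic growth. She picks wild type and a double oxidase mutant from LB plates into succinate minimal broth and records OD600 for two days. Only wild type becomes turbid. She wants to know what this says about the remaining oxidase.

What is the usual conclusion, and why is it premature? The oxidase would be called insufficient, but nutrients and physical format changed together, so the transfer itself could be responsible.

What should she do next? She should restreak both strains on the same succinate medium containing 1.5% agar, then inoculate broth at equal density from both plate types.

How should she interpret the outcome? Growth only from minimal agar suggests culture history, while failure from both suggests a real defect. Such rescue is known from one Bordetella bronchiseptica mutant, so it needs testing here.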